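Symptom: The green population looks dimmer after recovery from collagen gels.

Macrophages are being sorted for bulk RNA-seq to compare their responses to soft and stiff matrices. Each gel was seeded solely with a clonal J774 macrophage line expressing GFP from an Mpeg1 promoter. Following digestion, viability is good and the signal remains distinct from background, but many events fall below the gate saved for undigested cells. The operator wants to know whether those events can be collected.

Reset the gate using identically digested, GFP-negative parental cells, then collect live, positive singlets from both conditions and sequence normally.

Fluorescence becomes insufficient when other cell types express the reporter. Whole five-day mpeg1.1:GFP zebrafish are such a case: their metaphocytes, neutrophils, dendritic-like cells and NK-like cells transcribe *mpeg1.1*, pass autofluorescence exclusion and must be distinguished by other markers.

These gels received only one macrophage line, so widening the gate cannot admit another lineage. No additional identity marker is required.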